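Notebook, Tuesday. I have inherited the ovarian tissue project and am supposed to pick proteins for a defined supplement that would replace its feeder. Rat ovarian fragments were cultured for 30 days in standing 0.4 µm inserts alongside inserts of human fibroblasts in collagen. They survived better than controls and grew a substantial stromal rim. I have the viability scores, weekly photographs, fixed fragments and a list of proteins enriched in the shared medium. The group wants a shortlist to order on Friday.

These results came from two living tissues standing on the same plastic for a month. Secreted proteins could explain them, but fibroblasts can also reach a neighboring insert in about three weeks and envelop what is there. If that rim is feeder tissue, a supplement may never replace it. Good survival tells me nothing about separation. The evidence for such crossover is only qualitative, and it is mixed from lab to lab, so I need to find out whether it happened here.

First, and above all, I will stain the fragments, rims included, for a human-specific nuclear marker. Feeder gel will be my positive control and unexposed rat tissue my negative. Morphology and collagen I would leave me guessing.

Second, I will count the affected wells and recalculate the survival benefit with and without them. The photographs may show whether improvement preceded the rim, although they cannot identify its cells.

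Third, since earlier rinsing could have removed evidence, I will repeat the culture with stably labeled feeders, cell-free gel controls and feeders beside empty inserts. Cells in an empty insert would prove crossover, but their absence would not clear wells containing ovary. I will inspect floors, walls and fragments weekly, fixing spares near weeks two and three if visibility is poor.

Fourth, at harvest I will image everything undisturbed, stain nuclei on the floor and both sides of the membranes, and test the fragments for the marker again. If feeders have crossed, I will try fresh plates at every medium change and recheck, since that remedy is unproven.

Fifth, I will give other fragments filtered conditioned medium. If it reproduces the benefit, screening proteins makes sense. If it fails, short-lived factors or two-way signaling remain possible.

Friday's shortlist will be provisional. For now I can tell the group only that co-culture improved survival and that we have not ruled out contact.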